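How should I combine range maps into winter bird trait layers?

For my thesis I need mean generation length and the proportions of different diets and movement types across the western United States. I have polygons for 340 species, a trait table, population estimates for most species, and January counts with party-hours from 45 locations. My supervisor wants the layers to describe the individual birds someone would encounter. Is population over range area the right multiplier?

Usually you will do as well or better with no multiplier. Give every species in a cell the same weight, and make any alternative earn its place.

Abundance changes an average only when common and rare species differ in the trait. Among wintering birds at one place, abundance can be nearly independent of generation length, leaving little to correct. Meanwhile, population over range area says little about who is numerous in a particular cell, so it can add a lot of error.

To build the layers, select winter ranges, cut out unsuitable elevations, and intersect them with equal-area cells about 20 km wide. Include birds that have no population estimate. Log the generation lengths and take their ordinary mean in each cell. For a diet or movement type, divide its species by all species present. Treat full migrants, altitudinal migrants and nomads as three categories.

To check the layers, divide your January counts by party-hours to get n. Within each location, relate log n to log generation length by correlation, and to the categories by analysis of variance. A strong association warns that the traits of common birds will be underrepresented. Next, hold out locations that lie far apart and calculate Σnt/Σn, where t is the trait, coded 0 or 1 for a category. Regress map values on those observations and give both R² and slope.

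Run your multiplier through that same check, repeating it with matching species lists, and accept it only for layers it improves. Nomad share could be one, and modeled abundances may help for vertebrate eaters.

Warn your supervisor that slopes below one half are plausible, so peaks will look too low, and that a good richness map proves nothing about traits. The evidence for this default is limited, and imperfect counts may flatter it, which is why your own check matters.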